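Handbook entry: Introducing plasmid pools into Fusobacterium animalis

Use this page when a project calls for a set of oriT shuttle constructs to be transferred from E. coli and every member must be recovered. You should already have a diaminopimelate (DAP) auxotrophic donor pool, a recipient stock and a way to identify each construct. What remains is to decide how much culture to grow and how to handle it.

1. Budget k × ln(20k) independent transconjugants for a 95% chance of recovering k equally represented constructs. Divide by 10^-8 to 10^-7, the untreated efficiency, to obtain recipient numbers. Grow extra, because siblings and uneven pools reduce coverage.
2. Wash both partners in antibiotic-free medium to prevent drug carryover.
3. Treat just the recipient with 12% (vol/vol) ethanol for 15 minutes, which may improve efficiency about fourfold. Substituting the familiar 42°C shock could sacrifice that whole gain, since species respond to different stresses.
4. Wash out the ethanol before mixing, to protect the donor.
5. Mate anaerobically for 18 to 20 hours at 37°C on Columbia agar with hemin, menadione and 300 µM DAP, which supports both partners.
6. Select anaerobically without DAP to eliminate donors, then genotype to verify coverage.
7. On first use, run replicated ethanol, heat and untreated pilots before risking the pool, because the evidence covers a single strain. Record viability before and after treatment alongside total yield, as cell death can flatter the per-recipient figure. Ease the treatment if survival is low.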